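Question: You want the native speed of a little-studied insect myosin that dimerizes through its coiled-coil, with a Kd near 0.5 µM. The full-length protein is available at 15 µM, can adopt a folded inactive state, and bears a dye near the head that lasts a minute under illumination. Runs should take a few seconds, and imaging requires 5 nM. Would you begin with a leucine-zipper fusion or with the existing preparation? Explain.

Model answer: Photobleaching is the familiar worry, but this dye far outlasts a run. The choice turns instead on a reversible complex being stored under conditions that favour it and observed under conditions that do not. Its numbers decline towards the new equilibrium at a pace governed by dissociation. Because Kd is a ratio of two rates, complexes of equal affinity can have very different lifetimes.

Nearly 90% of these chains are paired in the stock, and about 2% will eventually be paired at 5 nM. Treating the eventual figure as immediate could lead us to abandon a workable experiment for a fusion whose speed may not be native. The folded state is not decisive either, provided that some molecules are active.

There is a precedent in full-length myosin X. It too is autoinhibited and weakly dimeric, yet it yields enough runs without cargo or engineering when diluted just before loading, probably because its dimers linger. Evidence from one motor cannot guarantee success with another, but it justifies a cheap test.

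I would begin with the existing preparation. I would keep it at 15 µM until an actin-coated chamber was ready, dilute to 5 nM and load without delay, repeating this for each chamber. Using unbleached fields, I would count runs per actin length per minute, and compare with a sample left diluted before loading, which should give fewer if dimers carry over. Only if prompt loading gave too few runs would I turn to the zipper.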